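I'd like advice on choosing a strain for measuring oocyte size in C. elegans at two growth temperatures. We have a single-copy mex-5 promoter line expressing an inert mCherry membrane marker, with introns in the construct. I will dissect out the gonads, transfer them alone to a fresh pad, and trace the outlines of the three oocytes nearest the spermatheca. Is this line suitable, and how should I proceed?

Use the line you have. A germline promoter can give intestinal signal too, as happens with mex-5-driven genomic rme-2, and that matters when a conclusion requires germline confinement or gut light overlaps the measurement. Your marker only outlines recognizable cells, and your pads will hold isolated gonads, so nothing in the intestine can enter the tracing. Match the animals' developmental stage, dissect both groups in the same buffer, focus on each oocyte's widest plane, and compare the traced areas between temperatures.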